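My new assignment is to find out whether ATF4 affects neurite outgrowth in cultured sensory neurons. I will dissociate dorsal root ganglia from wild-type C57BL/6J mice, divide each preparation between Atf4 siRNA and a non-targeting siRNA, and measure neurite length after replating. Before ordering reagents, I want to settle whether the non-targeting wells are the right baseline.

A baseline has to contain normal ATF4, so I should think about when it would not. The case I know involves the Atf4 floxed allele MGI:4360510. In at least one colony, homozygotes fail to induce detectable ATF4 in injured ganglia even without Cre. Using them as controls compares two deficient groups, which is why that line calls for a protein comparison against true wild types before anyone designs around it.

My neurons come from wild-type mice. Neither set of wells carries an engineered Atf4 allele, and both start from the same cell suspension. There is no floxed genotype to validate and no extra mouse group to add. The non-targeting wells have an intact gene and go through the same transfection, which is just what I want.

I will match siRNA concentration and handling across wells, confirm knockdown at the protein level as I normally would, and measure neurites blind to treatment. Each independent preparation will count as one replicate. I am ordering both siRNAs and using the non-targeting wells as my baseline.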